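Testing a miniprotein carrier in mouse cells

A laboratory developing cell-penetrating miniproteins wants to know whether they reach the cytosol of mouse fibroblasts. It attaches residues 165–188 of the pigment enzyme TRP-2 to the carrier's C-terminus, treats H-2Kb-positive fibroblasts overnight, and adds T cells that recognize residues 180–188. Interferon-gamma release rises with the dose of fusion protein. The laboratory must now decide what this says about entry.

Presentation indicates cytosolic entry only when the epitope needs cytosolic processing. A fusion ending at the epitope's C-terminal anchor can load surface MHC-I from outside, so this response may greatly overstate entry. The remedy is to keep the upstream flank and append 13–16 native residues, ending here at 201–204. The proteasome must then release the epitope. Tails under seven residues block surface loading but may never be processed. Because these lengths come from one human HLA-restricted epitope, several should be screened for signal after 18 hours at 37 °C and none after 3 hours at 4 °C.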